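When a blocker alters two processes that feed one measurement, both changes get charged to the target on its label.

Ranolazine blocks a sodium current that lengthens the electrical impulse of heart cells, so it ought to shorten the impulse. In mouse cells it prolongs it, probably by acting on other currents too, and the sodium current's role appears reversed.

Fucoidan blocks receptors through which macrophages swallow protein-coated particles. At saturating doses without serum, it can also boost uptake of bare particles, for unknown reasons, and that boost may conceal the blockade. In both cases, a reagent can hit its target and still mislead.

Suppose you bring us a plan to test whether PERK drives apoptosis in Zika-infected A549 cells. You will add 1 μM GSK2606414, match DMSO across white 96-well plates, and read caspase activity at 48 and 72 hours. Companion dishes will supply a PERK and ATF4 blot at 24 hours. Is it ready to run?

Your blot would show that the intended target responds, as the sodium current does to ranolazine, while leaving its neighbours unwatched. In this system, the drug also partly lowers IRE1α phosphorylation at 48 and 72 hours, though not at 24. Whether this is crosstalk or off-target action is unknown. You could overrate PERK if IRE1α promotes death, or miss its role if IRE1α protects.

Before running, add mock and infected dishes, with and without drug, for every time point. Probe PERK, phospho-IRE1α and total IRE1α, and compare IRE1α's phosphorylated-to-total ratio across three independent experiments. ATF4 and spliced XBP1 fade while the sensors stay phosphorylated, so their late absence proves nothing. Titration doesn't separate the effects here, so if both sensors respond, report both and test the attribution by depleting PERK.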